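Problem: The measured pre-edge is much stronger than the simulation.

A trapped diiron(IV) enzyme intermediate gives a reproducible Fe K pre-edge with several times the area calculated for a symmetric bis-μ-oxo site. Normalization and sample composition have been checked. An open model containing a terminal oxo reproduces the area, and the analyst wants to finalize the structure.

Remedy: Add an asymmetric closed model before deciding. Unequal bridges alone can roughly quadruple the calculated area, so the match does not establish opening. Evidence for that factor is slim, so recalculate it for your site.

Let EXAFS and Mössbauer choose between the models. Expect Fe–Fe distances near 2.8–3.0 Å for closed cores and from 3.2 Å for open cores. One narrow doublet indicates similar irons and disfavors the asymmetric closed model, while two are inconclusive. Until both measurements agree with one candidate, report only a strongly noncentrosymmetric iron.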